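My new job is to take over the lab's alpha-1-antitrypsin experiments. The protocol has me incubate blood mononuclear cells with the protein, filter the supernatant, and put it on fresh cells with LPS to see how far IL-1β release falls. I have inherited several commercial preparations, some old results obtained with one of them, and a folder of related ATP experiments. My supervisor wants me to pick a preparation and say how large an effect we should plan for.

I am tempted to treat equal milligrams as equal doses, but this effect follows the free thiol at Cys232. I need to know which product gave the old results and which were purified with a reducing step. For thiol-rich material such as Zemaira, I might hope to lower IL-1β by roughly a quarter to a half. For thiol-poor material such as Prolastin, I should assume about zero. The ATP folder would steer me backwards, since oxidized protein is what works there.

So I will first buffer-exchange each lot, measure thiols by fluorescence, and divide the blank-corrected molarity by protein molarity. Lacking a validated cutoff, I will compare with a lot known to work.

I will then pilot the best candidate at 4 mg/ml for 30 minutes without serum, filter at 3 kDa, and measure secreted IL-1β after six hours with 1 µg/ml LPS. Each donor also gets thiol-poor, oxidized-protein, untreated-cell and cell-free filtrates. The evidence is slim and causality is unproven, so the number I give my supervisor will come from that pilot.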